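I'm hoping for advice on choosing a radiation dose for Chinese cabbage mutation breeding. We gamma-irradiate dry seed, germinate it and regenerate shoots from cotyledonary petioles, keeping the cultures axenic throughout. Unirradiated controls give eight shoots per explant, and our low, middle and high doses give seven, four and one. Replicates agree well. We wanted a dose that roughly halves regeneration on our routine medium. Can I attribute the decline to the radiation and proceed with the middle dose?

Yes, the middle dose meets your target, since four shoots against eight is half the control yield.

A drop of similar size occurs for another reason when these explants are transformed. Agrobacterium infection itself suppresses shoot formation and can raise the amount of NAA needed. In that setting, the remedy is to raise donor seedlings on 50 µM tenoxicam, withhold it from later media and retune NAA on inoculated petioles. Your cultures are axenic from beginning to end, so bacterial infection cannot explain the decline, and there is no reason to borrow those changes.

Read the counts as an ordinary dose response. For each replicate, divide total shoots by explants plated, express that as a percentage of the unirradiated control and plot it against dose. Then treat the main seed lot at the middle dose, keeping seed moisture, seedling age and media the same. Plate about 25 explants for every 100 shoots you want, add an allowance for germination and rooting losses, and grow a small unirradiated batch alongside.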